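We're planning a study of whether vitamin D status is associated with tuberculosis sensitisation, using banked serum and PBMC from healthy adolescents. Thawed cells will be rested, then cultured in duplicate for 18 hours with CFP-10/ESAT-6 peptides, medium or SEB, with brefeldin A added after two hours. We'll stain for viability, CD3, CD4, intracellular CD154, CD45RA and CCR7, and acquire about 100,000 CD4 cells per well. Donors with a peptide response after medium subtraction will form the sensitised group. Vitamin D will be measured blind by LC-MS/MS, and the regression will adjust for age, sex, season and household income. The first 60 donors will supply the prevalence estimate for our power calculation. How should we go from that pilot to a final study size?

Your study size depends on whether the pilot can tell a sensitised donor from an unsensitised one. The cells must survive thawing, respond to peptide and retain CD154, and those steps look sound. Viability staining and SEB will expose poor samples, peptides need little processing, and brefeldin A suits intracellular CD154 detection. BCG vaccination should not confuse matters because the vaccine lacks both antigens.

The doubtful step is distinguishing the response from background using CD154 alone. Unstimulated CD4 cells contain some CD154, and CD45RA and CCR7 cannot establish antigen specificity. If background were 0.1%, a real response of 0.02% would add 20 cells to 100 per well. Even with duplicates, counting error on that difference is about 10 cells, before any culture variation. Weak responders could be missed, while accepting any positive difference could label half of the true negatives as sensitised. Results with CD154 alone differ between labs and I cannot predict your background, but this is a substantial risk, and it would both distort prevalence and dilute any vitamin D association.

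With reliable classification, the calculation is straightforward. For 80% power at two-sided 5% significance, the total is about 7.85 divided by p(1 − p)d², where p is prevalence and d is the smallest worthwhile vitamin D difference in standard deviations. With d at 0.3, you need about 465 donors at 25% prevalence, or 685 at 15%, and sixty donors could not reliably distinguish those prevalences.

Before running the pilot, add IFN-γ to the intracellular stain and define responders by its coexpression with CD154, which should have much lower background. Fix the positivity rule in advance, for example at least three times medium and ten excess double-positive cells in each peptide well. Then size the study using the least favourable prevalence within the pilot's confidence interval, inflating for unusable samples and the vitamin D variance explained by your covariates.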